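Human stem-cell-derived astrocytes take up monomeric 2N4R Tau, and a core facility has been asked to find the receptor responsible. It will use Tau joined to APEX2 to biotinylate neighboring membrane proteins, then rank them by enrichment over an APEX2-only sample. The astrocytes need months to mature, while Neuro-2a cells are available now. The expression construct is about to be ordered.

Order the C-terminal APEX2 fusion as the working probe, and test it against the N-terminal version on Neuro-2a cells before using astrocytes. The reason follows from how enrichment arises.

Let B be a protein's background labeling, L the amount of fusion bound beside it, and k the labeling yield per bound fusion. The control yields B and the fusion yields roughly B + kL, so:

Enrichment ≈ 1 + kL/B.

When L is zero, even an abundant receptor scores about one. Preserving Tau's heparin-binding repeats does not guarantee a positive L, because APEX2 on the distant N-terminus can leave binding undetectable, presumably by concealing another membrane contact.

L therefore needs an independent check. Incubate cells with matched concentrations of each fusion or free APEX2, spanning 200 nM, in serum-free medium for 30 minutes at 4 °C. Wash cold, immunoblot beside inputs, and subtract the free enzyme signal. Proceed with the fusion whose remainder increases with dose, or test untagged Tau if neither does.

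Concealment remains an inference, and the effect may vary with linker and cell type, which is why both constructs belong in the order.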